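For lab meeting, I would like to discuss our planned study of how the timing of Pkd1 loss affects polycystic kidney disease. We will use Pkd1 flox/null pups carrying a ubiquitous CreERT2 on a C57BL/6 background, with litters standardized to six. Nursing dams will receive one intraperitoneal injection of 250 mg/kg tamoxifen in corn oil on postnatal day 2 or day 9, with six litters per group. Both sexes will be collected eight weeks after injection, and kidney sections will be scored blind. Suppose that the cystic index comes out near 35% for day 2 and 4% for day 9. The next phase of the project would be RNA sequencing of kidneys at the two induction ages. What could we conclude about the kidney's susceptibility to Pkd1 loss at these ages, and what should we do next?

The tempting reading is that the kidney becomes much less susceptible to Pkd1 loss between days 2 and 9. A developmental change is plausible, but the sharp fall in mouse susceptibility comes at around two weeks, so 4% after day 9 induction should give us pause.

Could the comparison itself mislead us? Background and litter size are matched, both sexes are included, and scoring is blind. Both groups get eight weeks to develop cysts, and a week's difference in collection age is unlikely to explain 35% versus 4%. With six litters each, one unusual dam shouldn't explain it either.

What we can't dismiss is unequal loss of Pkd1. We give the dams the same dose, but the pups' dose depends on milk transfer, intake per gram and metabolism, all of which can change with age. A ubiquitous driver and a single floxed allele make deletion easier without guaranteeing that it is equal. If day 9 pups delete in fewer tubular cells, equally susceptible kidneys could give us this very result. Lingering tamoxifen could also mean that some deletion occurs after the sensitive window closes.

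Sequencing would inherit that ambiguity, since different proportions of mutant cells could look like different responses to mutation. Nor would the eight-week kidneys settle it, because cyst growth expands the deleted population. We need to measure deletion before cysts distort it.

So we could conclude that dosing dams on day 2 causes much worse disease, but not yet that susceptibility differs. Before sequencing, we should dose a few more litters at each age and collect kidneys about three days later. Digital PCR on tubule-enriched DNA would measure loss of the intact floxed allele against uninduced controls, which avoids confusing the inherited null with new deletions.

I think lower deletion at day 9 is more likely than not to explain part of the gap, though that is an inference. If deletion is comparable, we can sequence with much better grounds for an age effect. If it isn't, we should dose pups directly, adjust until deletion matches, and repeat the cyst comparison first.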